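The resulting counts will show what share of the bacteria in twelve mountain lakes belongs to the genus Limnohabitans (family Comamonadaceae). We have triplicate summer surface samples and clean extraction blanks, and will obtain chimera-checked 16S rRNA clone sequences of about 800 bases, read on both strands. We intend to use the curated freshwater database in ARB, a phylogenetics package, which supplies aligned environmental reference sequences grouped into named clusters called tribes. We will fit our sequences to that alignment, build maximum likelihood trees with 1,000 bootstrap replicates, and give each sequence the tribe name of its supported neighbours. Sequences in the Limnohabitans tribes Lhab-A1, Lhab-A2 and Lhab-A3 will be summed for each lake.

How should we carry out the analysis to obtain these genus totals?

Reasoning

The totals depend on every Limnohabitans sequence reaching the sum and on its relatives staying out. Extraction and PCR can favour some bacteria, and 16S copy numbers vary, so the result will be a share of recovered genes that approximates the share of cells. That is an ordinary limit of the method, and a common protocol keeps the lakes reasonably comparable. Clean blanks and chimera checks also make spurious additions a minor worry.

Are 800 bases enough? A difference of 3% between genera gives about 24 differing positions, and reading both strands should keep errors well below that. Closely related tribes, though, may differ at only a handful. A sequence could therefore belong securely to the genus yet lack support for any one tribe, and it would drop out of the sum.

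The naming step worries me more. Tribes are clusters of environmental sequences, whereas a genus is anchored by the type strains of its species, and the boundaries need not coincide. Mountain lakes may hold Limnohabitans lineages outside the three listed tribes, and the scheme also contains Lhab-A4, whose membership I would not settle by its name. Conversely, if neighbouring genera are poorly represented, one of their sequences could attach to a Lhab tribe simply because nothing closer is available. Bootstrapping resamples alignment columns, so even 1,000 replicates cannot reveal a missing reference. These errors would vary with each lake's community and could change the ranking of the lakes.

I would keep the ARB workflow but count by membership of the genus clade, since I think the three-tribe sum carries a real risk of miscounting. Add near-full-length type strain sequences for Limnohabitans and neighbouring genera, including Rhodoferax, Curvibacter, Polaromonas and Acidovorax, before building the trees. Count every clone within the supported Limnohabitans group, whatever its tribe label, and divide by all bacterial clones in that sample. Report clones unresolved at the genus boundary separately, as a range on each lake's total.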